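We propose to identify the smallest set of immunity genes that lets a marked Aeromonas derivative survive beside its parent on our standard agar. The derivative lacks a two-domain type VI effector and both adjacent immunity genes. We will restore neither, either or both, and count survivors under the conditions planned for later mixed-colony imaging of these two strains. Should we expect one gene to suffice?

Review. It may. Protection is being scored only within the producing species, which can be indifferent to a working toxic domain even when the corresponding immunity is gone. The reason is unknown, and the effect can make a two-pair locus look like a one-pair locus.

That misleads anyone who uses kin survival to list the effector's activities. Your question, however, is what this derivative needs beside this parent on this agar, and you measure exactly that. If it tolerates one domain unaided, the matching gene really is unnecessary for your purpose, whatever another species would need. Proceed with the four strains, and keep the smallest set that survives as well as the doubly restored one.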